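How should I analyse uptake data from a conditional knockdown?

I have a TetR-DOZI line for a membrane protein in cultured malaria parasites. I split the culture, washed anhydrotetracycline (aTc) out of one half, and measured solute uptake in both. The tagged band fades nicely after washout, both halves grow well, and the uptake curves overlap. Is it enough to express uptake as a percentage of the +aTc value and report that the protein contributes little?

Best answer: You need the unmodified parent first. Your +aTc culture may already transport poorly because of incomplete translation, the tag or drug selection, and rich medium can hide that. Setting it to 100% erases any defect the halves share.

Repeat the assay with parent and knockdown, each with and without aTc, at the same stage. If you use blasticidin S, leave it out for about four weeks beforehand, since it can suppress permeability. From initial uptake per cell, calculate:

B = knockdown on aTc / parent on aTc

W = knockdown off aTc / knockdown on aTc

Provided aTc leaves the parent unchanged, B × W is the fraction of normal uptake remaining. Give confidence intervals for all three.

Your overlapping curves only tell you that W is near one. If B is low, report an impaired line in which further depletion had no detectable effect. If B is also near one, your comparison stands, although leftover protein could be doing the job. A knockout, with a check on paralogue expression, would test that.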